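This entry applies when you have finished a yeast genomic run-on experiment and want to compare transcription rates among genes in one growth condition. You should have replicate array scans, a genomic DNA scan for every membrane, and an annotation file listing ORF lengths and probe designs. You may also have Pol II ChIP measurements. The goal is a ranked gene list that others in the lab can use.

Expect DNA-normalized run-on to decrease with ORF length, while ChIP decreases only slightly. Treat the excess as technical. Repairing just the discontinuity between probe designs leaves short genes overrated within each design.

1. Divide run-on by the same membrane's genomic DNA, then normalize and average replicates. This accounts for probe differences, so do not divide by length as well.
2. Choose coding-region ChIP from matching conditions, preferably on identical probes. It provides a reference free of run-on labeling.
3. Convert both datasets to log2 and then to z-scores over shared genes, making their scales comparable. Record the run-on log2 mean and standard deviation (SD).
4. Separate genes by probe design, because labeling favors 3′ ends and probe position affects signal.
5. In every class, fit lowess of z against length for each assay. Use a 20% span, increasing it if the fit chases noise.
6. Set bias = run-on fit − ChIP fit at each gene's length. This is the essential step, because it captures the gradual excess as well as the jump. Use fitted values because individual ChIP readings include inactive polymerases.
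7. Express the distortion as 2^(bias × SD) to judge its size. Unless the fits already agree, calculate (run-on z − bias) × SD + mean, undo the logarithm, and rank.
8. Verify that the result follows ChIP's length trend without an added boundary jump. Compare Spearman correlations with independent Pol II and H3K36me3 data before and after, because support is limited to one yeast platform.

If you lack ChIP, subtract each class's run-on fit alone and supply uncorrected ranks too. This fallback is untested and erases any true length trend.

When reporting, state that ChIP's trend is assumed real, that elongation speed is assumed uniform, and that double-stranded probes cannot exclude antisense transcription.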